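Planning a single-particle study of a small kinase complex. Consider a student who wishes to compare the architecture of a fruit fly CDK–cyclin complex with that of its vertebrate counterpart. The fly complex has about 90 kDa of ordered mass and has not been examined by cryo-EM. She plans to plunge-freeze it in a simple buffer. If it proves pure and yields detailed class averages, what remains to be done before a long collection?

She must check orientations in 3D, since neither purity nor detailed averages guarantees enough views, and missing views smear a map. Extreme bias is known in one small human CDK–cyclin complex and is a risk for hers. She should refine at least 500 movies and inspect angular coverage. If gaps appear, she can freeze matched grids with and without 200 µM of that complex's published 21-residue "cryo-peptide". Its benefit is unproven, and detergent, support films or tilting are equally reasonable. She should begin the long collection only when the views fill Fourier space.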